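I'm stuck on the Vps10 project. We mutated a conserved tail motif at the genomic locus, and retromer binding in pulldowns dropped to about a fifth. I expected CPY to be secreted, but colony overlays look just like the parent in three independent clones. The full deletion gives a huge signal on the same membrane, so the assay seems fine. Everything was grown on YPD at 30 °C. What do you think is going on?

My bet is that the remaining binding recycles enough Vps10 to sort normal amounts of CPY. In likely order:

1. Sorting has spare capacity, which the deletion can't reveal. Overexpress CPY in mutant and parent, and repeat the overlay. Or lower Vps10 equally in both, checking by blot, so that sorting depends more on recycling. Titrate to a level where the parent still retains CPY.
2. A second signal compensates, since retromer recognises more than one site in the tail. Combine mutations, with a tailless receptor for comparison.
3. The overlay misses a small leak. Blot TCA-precipitated medium or use a pulse-chase to detect secreted p2 CPY.

I'd first follow Vps10 itself in a cycloheximide chase over two to three hours, alongside a vps35 deletion. Faster, Pep4-dependent degradation would mean retrieval is impaired but new synthesis keeps up. If Vps10 is stable and stays off the vacuole membrane, retrieval is probably largely intact, so try the double mutant.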